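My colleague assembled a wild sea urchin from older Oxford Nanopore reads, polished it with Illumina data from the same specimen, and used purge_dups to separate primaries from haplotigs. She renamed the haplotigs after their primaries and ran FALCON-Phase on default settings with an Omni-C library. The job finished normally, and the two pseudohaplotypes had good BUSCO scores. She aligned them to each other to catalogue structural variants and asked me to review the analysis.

I would hold the catalogue until she checks what survived mincing. Regardless of the sequencer, default placement clips each haplotig to the part that aligns. Haplotype-specific ends are dropped without warning, sometimes amounting to tens of megabases. BUSCO can miss this because the primary still supplies the conserved genes.

She should subtract the minced length from the combined input length, accounting separately for unplaced haplotigs. If little is missing, her placement can stand. Otherwise, the essential repair is to edit the coordinate conversion script so that each placed haplotig starts at zero and ends at its own length. Its alignment still determines where it belongs. She must then repeat mincing, contact mapping and phasing.

Merqury should show nearly the same missing heterozygous k-mer peak for the pooled phases as for the input. The edit has had little testing, and this check does not establish correct phasing.

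Finally, she should call variants from unzip-style haplotigs aligned to phased primaries. Her pseudohaplotypes borrow primary sequence wherever haplotigs are absent, so hemizygous stretches can appear homozygous.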